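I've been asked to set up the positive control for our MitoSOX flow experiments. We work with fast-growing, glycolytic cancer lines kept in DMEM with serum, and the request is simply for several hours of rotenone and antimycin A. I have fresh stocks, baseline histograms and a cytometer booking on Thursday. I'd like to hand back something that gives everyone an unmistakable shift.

My first instinct is to pipette the drugs into the existing medium. But these cells can live on glucose, which probably keeps both ATP and antioxidant NADPH coming while respiration is blocked. I could get an almost unchanged histogram and blame the dye, and more antimycin would be unlikely to rescue it. Starvation by itself shouldn't do much either. For a big shift, I need the inhibitors present while glucose is absent.

So I'll grow the cells normally until Thursday, then make up glucose-free DMEM with the usual glutamine and cystine. I'll use dialyzed serum, since the regular kind at 10% would put back around 0.5 mM glucose. Rotenone goes in at 0.5 µM and antimycin A at 100 µM. That's a lot of antimycin, so I'll include wells at 1–10 µM and keep the lowest effective dose.

I'll take off the old medium, rinse twice with warm PBS, and treat for 4–6 hours. Then I'll load 5 µM MitoSOX for 30 minutes, wash, and go straight to the cytometer. Our standard HBSS has glucose in it, so I want a different staining buffer. If the dye shows up outside mitochondria, I'll use less.

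Will our lines really behave this way? The support is thin, and other labs' experience varies. Each line therefore gets four conditions at first: vehicle and inhibitors, both fed and starved of glucose. I'll settle on the earliest time that clearly moves the live-cell median.

That means I need a viability dye that won't overlap MitoSOX. Any line with high SLC7A11 could die of disulfidptosis inside my treatment window and may need an earlier harvest. Finally, I'll overexpress SOD2, which should nearly erase a real superoxide signal. The starved cells may still die, so I mustn't take death as proof that the control worked.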